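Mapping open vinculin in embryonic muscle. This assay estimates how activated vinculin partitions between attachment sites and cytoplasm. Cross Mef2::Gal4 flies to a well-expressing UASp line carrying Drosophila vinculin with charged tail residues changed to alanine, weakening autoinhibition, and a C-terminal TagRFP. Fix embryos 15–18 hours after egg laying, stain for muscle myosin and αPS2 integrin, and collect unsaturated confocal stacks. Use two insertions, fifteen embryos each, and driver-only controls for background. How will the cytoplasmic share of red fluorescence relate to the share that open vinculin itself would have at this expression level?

Red fluorescence reports mature TagRFP, so it represents open vinculin provided that the tag stays attached and does not redirect the protein. Driver-only embryos account for autofluorescence, while myosin and integrin staining define the compartments and exclude yolk.

The main concern is that TagRFP, which can associate weakly at high concentration, might create cytoplasmic clumps. To change the answer, it would have to trap a substantial fraction of the fusion. That is unlikely for a single, largely monomeric tag compared with vinculin's own interactions. The exposed head binds talin tightly, talin offers multiple binding sites, and the freed tail binds actin. Open vinculin can therefore assemble cytoplasmic complexes without any tag, and puncta would not themselves indicate an artefact. If activation contributed nothing, similarly expressed wild-type vinculin-TagRFP would form the same puncta, whereas attachment labelling over a diffuse pool is more likely.

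Slow chromophore maturation also hides the newest molecules. This biases the share only if the compartments contain protein of very different ages. Expression has been running for hours and both pools draw on the same supply, so any effect should be modest.

The cytoplasmic share of red fluorescence should therefore approximate the share that open vinculin itself would have at this expression level. It should be calculated from background-subtracted intensity integrated over each compartment, with puncta away from attachments counted as cytoplasmic. The stronger insertion may show a larger share as attachment sites fill.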